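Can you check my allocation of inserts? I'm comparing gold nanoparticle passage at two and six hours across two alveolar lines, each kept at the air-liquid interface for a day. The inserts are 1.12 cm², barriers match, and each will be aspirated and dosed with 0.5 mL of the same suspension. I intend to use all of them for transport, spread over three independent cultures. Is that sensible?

Cultures left to develop separately can acquire side differences that shift a measurement and get mistaken for the property under test. With aerosol dosing, one line's surface liquid may be severalfold deeper, diluting the particles and lengthening their path. Its cells then probably look slower than they are, which is why such work needs spares for measuring depth.

That requires the cells' own liquid to determine the exposure. You are replacing it with a layer about 4.5 mm deep on both lines, against which a few leftover micrometres are negligible. Starting concentration and distance will match.

Keep your allocation. Run both lines together in each of the three cultures, sample at both times, and treat the culture as your independent replicate.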